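On a lawn of the yeast *Kodamaea ohmeri*, a *Saccharomyces cerevisiae* strain that makes the antifungal killer toxin Klus causes a late white halo enriched in elongated cells, with no clearing, methylene blue staining or detectable loss of viability. Standard scoring uses clearing and staining to detect inhibition or death, so reading a negative as "no response" misses this one.

The halo depends on Mlus, the satellite RNA that encodes Klus, and disappears when the producer is cured of it. The Klus protein itself is the likely trigger, although curing could change something else the producer secretes or consumes.

This response without killing is known for one pair of strains, producer DSM-70459 and lawn LESF 1474, on methylene blue YPD agar at pH 4.6 and room temperature. *Candida sinolaborantium* also causes a halo on *K. ohmeri*, but alongside inhibition that standard scoring catches, and it gives none on other lawns at routine readings. The toxin K62 inhibits *K. ohmeri* without a halo. The Klus-like toxin Ksino, made in *S. cerevisiae*, does not elongate *K. ohmeri*. Whether other *K. ohmeri* strains or other yeasts respond late isn't established, so keep their plates too, which costs almost nothing.

Score clearing and staining at day five, then keep incubating and score white rings separately. This reveals the Klus response that routine scoring misses. The time needed isn't established, so set the endpoint with the known pair as a positive control. Without that pair, start by looking every two days for two weeks.

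If no ring appears, record "no killing or halo by day N; cell shape not assessed." If one appears, follow it up:

1. Count elongated and normal cells from the ring and from distant lawn in a counting chamber, across replicate plates. A higher elongated share in the ring distinguishes a shape change from merely heavy growth.
2. Measure survival separately, since halos occur with or without killing. Adjust both samples to 1,000 cells/mL, plate 100 µL on YPD, and compare colony counts after three days.
3. Spot the producer beside a toxin-free derivative. Growth on YPD with 5.0 µM cycloheximide cures the Klus producer; try it first for other satellite-encoded toxins. Confirm loss of both the satellite RNA and killing on a sensitive lawn. Curing cannot remove chromosomal toxin genes. If curing removes the ring, report it as satellite-dependent. If the ring persists, do not credit the lost toxin.

Standard scoring is enough when you only need to know whether a producer kills or inhibits under your plate conditions. If you are asking whether a yeast responds at all, keep the plates and look for rings before recording a negative.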